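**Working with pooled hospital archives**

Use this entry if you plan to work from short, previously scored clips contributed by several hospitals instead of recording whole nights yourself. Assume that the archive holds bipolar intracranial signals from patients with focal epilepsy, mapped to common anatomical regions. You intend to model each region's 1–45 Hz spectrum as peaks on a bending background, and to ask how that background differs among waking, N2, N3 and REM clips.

Compare the clips by the frequency of the bend, called the knee, and give the exponents of both curved and straight fits with it. The curved fit's exponent sets waking apart but is almost equal across the three sleep stages, so relying on it misses their differences.

1. **Process every hospital's clips alike.** Compute Welch spectra from 15-second Hamming windows that overlap by half, so that all share one frequency resolution.

2. **Model the rhythms.** In specparam, set a maximum of eight peaks, widths of 1–12 Hz, minimum height 0 and threshold 2. This helps keep oscillations out of the background estimate.

3. **Run two fits.** Use log10 P(f) = b − log10(k + f^χ), first with k free and then with k at zero. Here b is the offset and χ the exponent. The second, fixed fit is worth having because its exponent distinguishes N2, N3 and REM.

4. **Calculate k^(1/χ).** This puts the knee in hertz. Expect it to be highest in waking clips and clearly lower in N3 than in N2 or REM.

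5. **Score the fits within each stage.** Use BIC = N·ln(MSE) + p·ln(N), for N frequency bins and mean squared error MSE. To get p, count three per peak and add two (fixed) or three (knee), which charges the curve for its flexibility. Lower is better, though a margin below 2 is weak. If the fixed fit wins, work with its exponent.

6. **Otherwise, fit lines well to either side of the knee.** This tests the shape that the model assumes. Claim a knee shift when plateaus are present and upper slopes agree across sleep stages. If not, give both slopes and present the knee descriptively. Also keep it descriptive when there is too little range for these lines.

7. **Tabulate all three measures.** Lead with knee frequency and label each exponent by its model, so that readers cannot confuse them.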